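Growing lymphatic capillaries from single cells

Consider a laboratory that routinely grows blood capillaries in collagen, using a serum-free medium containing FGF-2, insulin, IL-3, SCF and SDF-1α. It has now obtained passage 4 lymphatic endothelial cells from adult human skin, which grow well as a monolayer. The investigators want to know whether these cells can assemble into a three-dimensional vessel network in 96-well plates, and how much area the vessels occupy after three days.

The blood capillary medium is insufficient by itself. Lymphatic cells respond with cords that seldom open and appear to fall apart. Excess contractility and regression signaling are suspected, though neither is proven. The remedy is to supply four drugs that oppose regression from the first feed, which allows tubes to form without VEGF-C or phorbol ester.

Begin with Medium 199 containing Reduced Serum Supplement II, which supplies insulin. Add FGF-2 to 50 ng/mL and IL-3, SCF and SDF-1α to 40 ng/mL each. Then add the drugs. Forskolin at 10 µM and IBMX at 100 µM elevate cyclic AMP, SB239063 at 10 µM inhibits p38, and tubacin at 10 µM inhibits the tubulin deacetylase HDAC6.

Disperse cells from passages 3–9 at 2 million per mL in 2.5 mg/mL collagen I. Allow 30 minutes for polymerization and feed immediately. Give control wells the factors alone, and begin time-lapse recording at seeding, because a final image cannot separate failed assembly from collapse. Exchange the medium at 48 hours, retaining every component, and fix at 72 hours.

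Intracellular vacuoles, open lumens and branching networks should develop over 48–72 hours. Stain for CD31 and inspect confocal cross-sections to establish that the structures are hollow. Measure tube area at locations fixed in advance, so that attractive fields do not bias the result.

The procedure rests chiefly on images from one laboratory, and the control wells are needed to judge the size of its benefit. Other cell sources and longer cultures remain unvalidated. Whether every drug is necessary is also unknown, so omit them singly before shortening the recipe. Cultures containing serum or VEGF-C may not share the original difficulty. Finally, the drugs may conceal responses to added stimuli, which makes negative results in later experiments hard to interpret.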